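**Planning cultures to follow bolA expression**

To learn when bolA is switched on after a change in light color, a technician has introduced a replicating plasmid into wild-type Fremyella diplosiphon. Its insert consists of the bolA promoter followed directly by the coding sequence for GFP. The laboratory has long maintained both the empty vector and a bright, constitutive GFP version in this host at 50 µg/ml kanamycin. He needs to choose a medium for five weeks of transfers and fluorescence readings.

First identify what protein the plasmid makes, because that determines whether the customary dose needs questioning. Apart from the vector's own proteins, this one makes only GFP. The choice of medium follows in five steps.

1. Cells in a culture carry differing numbers of plasmids. Since each copy provides resistance, stronger selection may favor cells with more copies.

2. The added protein per cell is approximately the copy number multiplied by the output per copy. Raising the antibiotic can therefore raise the level of whatever the insert encodes.

3. That increase threatens the culture when the product is harmful in excess. If the plasmid strongly expressed BolA itself, the strain might persist at only about a tenth of the empty-vector dose. He would then titrate to low single digits and watch for lysis through repeated subcultures, because early growth would be unreliable. Copy number is the likely explanation for that behavior, though it is unconfirmed.

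4. Here the insert contains the bolA promoter without the bolA coding sequence. The BolA output per copy is zero, so the plasmid contributes none at any copy number.

5. The remaining product is GFP, which this host already tolerates in abundance, from the same vector and at the same dose, over long-term culture. There is thus no reason to expect the reporter to need weaker selection.

He should use the usual 50 µg/ml kanamycin for the reporter and both controls, and transfer them on the ordinary schedule. After confirming the construct, he can split replicate cultures between the light conditions and read fluorescence at matched times. Each reading should be normalized to biomass and corrected with the empty-vector strain grown under the same light, since the cells' own pigments change with light color. Cutting the kanamycin tenfold would only make it easier to lose the reporter plasmid.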